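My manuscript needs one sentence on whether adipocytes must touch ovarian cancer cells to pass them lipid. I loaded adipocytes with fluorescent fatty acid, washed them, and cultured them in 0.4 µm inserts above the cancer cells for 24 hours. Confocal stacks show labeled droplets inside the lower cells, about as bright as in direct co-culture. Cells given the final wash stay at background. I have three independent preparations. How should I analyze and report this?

You can report that contact is not required, using the experiment you already have.

Inserts can mislead when recipients show little or no signal, because the membrane may have retained large vesicles or lipid droplets. That situation calls for unfiltered conditioned medium before anyone concludes that contact matters. Your recipients, however, are about as bright across the membrane as in direct co-culture, so there is no missing transfer to explain. This is consistent with adipocytes releasing abundant fatty acids, which cross these pores readily on albumin.

Proceed with the ordinary analysis.

1. Outline recipients using a channel independent of the lipid label, so that you do not select only bright cells.
2. Measure fluorescence within those outlines, comparing images acquired with identical settings and no saturation.
3. Subtract the background measured in unlabeled recipients from every condition.
4. Average the cells within each well, then the wells within each preparation. Your sample size is the three independent preparations.
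5. Plot insert, direct co-culture, and final-wash values together, showing each preparation. The wash result addresses the concern that leftover loading dye produced the signal.
6. Include an orthogonal view from a confocal stack to show that the droplets lie inside the cells.
7. State the pore size, donor-to-recipient ratio, incubation time, and serum or albumin content in your methods.

A suitable sentence would be: "Adipocyte-derived fluorescent lipid accumulated in ovarian cancer cells across a 0.4 µm membrane, showing that transfer does not require direct contact."

Keep the claim at that level. The result shows that at least some label travels in a form small enough to cross, but it does not distinguish albumin-bound fatty acid from small vesicles or exclude additional routes. Your question does not depend on identifying the carrier, so you can write it up now.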